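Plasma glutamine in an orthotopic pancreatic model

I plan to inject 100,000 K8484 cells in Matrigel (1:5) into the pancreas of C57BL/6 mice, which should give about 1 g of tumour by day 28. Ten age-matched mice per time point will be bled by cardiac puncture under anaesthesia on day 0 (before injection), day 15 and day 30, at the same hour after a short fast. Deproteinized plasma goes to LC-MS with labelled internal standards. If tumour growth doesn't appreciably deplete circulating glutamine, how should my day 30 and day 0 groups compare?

Besides carrying a tumour, your day 30 mice will have had surgery and a pancreatic injection, which the day 0 mice will not. Inflammation can lower plasma glutamine, but to matter here it would have to remain systemically significant a month later. A small injection usually causes local injury that settles within days to a week or two, so little effect should remain. Inflammation sustained by the tumour is part of the effect you are studying.

The samples may also differ in storage time. Glutamine can convert to pyroglutamate or glutamate, and a standard added at extraction cannot correct earlier losses. Loss in the older day 0 samples could thus hide a decline, but an extra month at −80°C after prompt, cold processing should cost very little. Labelled glutamine corrects for recovery and ion suppression, while age, hour, fasting and bleeding method are already matched.

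If the tumour does not appreciably deplete circulating glutamine, day 30 and day 0 should be about the same, roughly 0.5 to 0.7 mM, with overlapping values and a ratio near one. That would not exclude substantial uptake or local depletion in the tumour, since muscle and other tissues replenish the plasma pool.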